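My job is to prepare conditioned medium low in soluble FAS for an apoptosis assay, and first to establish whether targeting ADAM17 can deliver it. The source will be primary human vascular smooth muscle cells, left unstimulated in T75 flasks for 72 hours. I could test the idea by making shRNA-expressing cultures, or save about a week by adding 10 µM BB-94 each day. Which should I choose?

The shortcut treats adding an inhibitor as equivalent to removing an enzyme, over days of background activity. But a compound that stops a rapid, provoked cleavage needn't stop a different, slow one. Wherever that equivalence is untested, continued product formation can make an important enzyme seem dispensable.

For me, that would mean finding plenty of FAS in the treated flasks, deciding that ADAM17 offers no route to my medium, and giving up a workable approach. And for FAS in these cells the two methods really do disagree. Daily BB-94 at this dose, or GM6001 at 50 µM, has only a weak effect, whereas ADAM17 depletion clearly lowers release. Incomplete inhibition and an inaccessible compartment are possibilities, as are indirect knockdown effects, but none is established.

I'll spend the week, since a negative drug result would settle nothing. I need two independent lentiviral hairpins, because transient siRNA may fade, and blots showing depletion on the first and last days of conditioning. I'll compare FAS per cell against a non-targeting control. Separate cultures overexpressing TIMP-1, TIMP-2 or TIMP-3 will provide supporting evidence if only TIMP-3 inhibits, with caspase-3 measured because it can kill these cells. If both hairpins lower FAS, I'll use the knockdown cultures to make the medium.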